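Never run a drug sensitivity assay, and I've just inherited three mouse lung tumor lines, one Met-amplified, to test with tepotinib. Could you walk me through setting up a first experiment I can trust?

Run a 72-hour dose response on all three lines together, using the two nonamplified lines as comparators. First, test for mycoplasma, confirm the amplification and freeze stocks. Then seed 500 to 8,000 cells per well in a 96-well plate and pick a density for each line that stays below 80% confluence after four days.

For the assay, seed in 90 µL of their usual medium, filling the outer wells with PBS to limit evaporation. Next day, add 10 µL of 10x tepotinib to give nine threefold steps down from 3 µM, in triplicate. Dilute a 10 mM stock serially in DMSO, then into medium, so every well gets 0.1% DMSO. Include vehicle wells, medium-only blanks and 1 µM staurosporine as a killing control.

Read with CellTiter-Glo in white plates, and read a spare plate on dosing day to distinguish arrest from killing. Subtract blanks, normalize to vehicle and fit a four-parameter curve. Trust it if controls double at least twice, replicates agree within about 15% and three separate runs look alike.

A Met-dependent line should respond at a few to tens of nanomolar, while effects only above 1 µM are probably off-target. If the amplified line doesn't respond, blot for phospho-Met after two hours with and without 100 nM drug to check that Met is active and being inhibited. If untreated cells barely grow or have little phospho-Met, they may only look resistant because they lack Met's ligand, HGF. Many amplified lines don't need it, so check by repeating the curve with and without HGF, each against its own vehicle control.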